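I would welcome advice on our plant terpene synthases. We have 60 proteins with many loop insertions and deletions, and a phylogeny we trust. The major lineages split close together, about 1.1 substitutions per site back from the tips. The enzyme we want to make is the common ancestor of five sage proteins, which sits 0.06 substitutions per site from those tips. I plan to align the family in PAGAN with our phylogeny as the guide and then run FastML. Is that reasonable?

Yes, go ahead. A correct guide tree can backfire with PAGAN or Clustal Omega when the target lies near the root of a divergent, indel-rich, star-like family. For such a target, MAFFT L-INS-i or E-INS-i would be the first choice. Your node, however, is only 0.06 substitutions per site from its descendants and far from the root. Supplying the tree generally helps PAGAN at shallower nodes, and aligners usually differ little over such recent splits.

1. Run PAGAN with your phylogeny, as you proposed.
2. Pass the whole alignment to FastML, because trimming could discard residues that belong in your enzyme.
3. Use that phylogeny again for marginal reconstruction, with indels inferred by likelihood.
4. Take the sequence at the node joining the five sage proteins. As routine checks, confirm that its length resembles theirs and note any weakly supported residues.

FastML will also output the deepest ancestors. You would need to revisit the alignment before using those, but the sage enzyme needs no change of plan.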